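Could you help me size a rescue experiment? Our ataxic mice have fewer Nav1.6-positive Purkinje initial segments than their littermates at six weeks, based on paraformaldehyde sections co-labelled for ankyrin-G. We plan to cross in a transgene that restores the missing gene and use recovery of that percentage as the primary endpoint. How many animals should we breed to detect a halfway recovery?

Confirm the deficit before breeding, because there may be no gap to rescue. Paraformaldehyde staining can miss channels unequally between genotypes, so even reduced levels remain unproven. Fix a fresh cohort in 3% glyoxal, 0.75% acetic acid and 20% ethanol (pH 5.0), and select an antibody that labels nearly all control segments. Do both, since their separate contributions are unknown. Score segments within Kv1.2-positive pinceaux, as granule layer ankyrin-G confuses identification. Base your sample size on the new per-mouse percentages. If both genotypes approach 100%, investigate recorded sodium current as your endpoint.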